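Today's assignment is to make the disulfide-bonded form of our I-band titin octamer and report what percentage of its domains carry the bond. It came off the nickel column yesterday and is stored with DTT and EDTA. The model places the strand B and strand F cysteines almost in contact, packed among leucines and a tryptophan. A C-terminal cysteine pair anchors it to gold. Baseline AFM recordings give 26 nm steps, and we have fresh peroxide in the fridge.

Those leucines and the tryptophan tell me that the pair is buried. Its close spacing makes oxidation look easy, but the packing probably keeps peroxide out, and even several days could leave most domains reduced. Rate constants for free thiols will not predict my yield. I need copper to catalyse the reaction.

That makes the storage buffer my first job. DTT would oppose oxidation and EDTA would capture the metal, so I will desalt away both and save some untreated protein.

The rest gets 1 mM CuCl₂ and 0.3% hydrogen peroxide overnight. I cannot tell how stubborn this domain is, and the recipe has only been used on a few titin constructs, so I will split it between 4 °C and room temperature.

By morning the anchor cysteines will probably be oxidized too. I will add TCEP to 20 mM and keep the tubes on ice for 30–60 minutes. Burial now works in my favour, because it protects the internal bond while the anchors are freed. Then comes size exclusion in 10 mM HEPES at pH 7.2, 150 mM NaCl and 1 mM EDTA. I will watch for aggregates and submit an intact mass sample to look for side-chain damage.

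Each enclosed residue removes roughly 0.4 nm of contour length. Converted to extension at 100–170 pN, that should leave a B–F step near 10 nm. My percentage will be 100 times the number of shortened unfolding steps divided by all unfolding steps, reported beside the untreated value.

Reduced domains may be the stronger ones, so I must pull hard and long enough to count them. I will also look for a third internal cysteine, which could produce late rearrangement steps near 4 or 17 nm that do not count as domains. I will keep the cold preparation if it converts well, and otherwise use the warmer one, provided it is undamaged.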